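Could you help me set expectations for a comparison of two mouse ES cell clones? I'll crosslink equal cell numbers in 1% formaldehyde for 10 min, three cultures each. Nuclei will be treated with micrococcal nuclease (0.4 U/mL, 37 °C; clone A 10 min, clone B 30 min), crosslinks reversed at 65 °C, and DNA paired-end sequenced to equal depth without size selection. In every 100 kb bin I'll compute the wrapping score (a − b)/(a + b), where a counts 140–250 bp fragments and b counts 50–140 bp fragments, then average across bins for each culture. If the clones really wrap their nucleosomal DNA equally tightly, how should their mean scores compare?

I first ask what sets fragment length besides wrapping. Micrococcal nuclease cuts linkers, trims towards the roughly 147 bp core, and then nibbles into the core ends and cuts internally. Clone B gets three times as long with the same enzyme concentration, so more of its fragments should fall below 140 bp.

Could that shift be too small to matter? The boundary lies only about 7 bp below the core length, and formaldehyde does not fully prevent trimming. As an illustration, moving the long fraction from 80% to 70% lowers the score from 0.6 to 0.4. Longer digestion also converts oligonucleotide-length chromatin arrays above 250 bp into countable mononucleosomes, which could offset this in a very light digest, but I would expect trimming to dominate once mononucleosomes are plentiful. Equal depth and averaging across bins cannot remove a shift shared by the whole genome.

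I therefore expect clone A to score higher than clone B even with identical wrapping, making B look falsely looser, by an amount that has to be measured. I would digest both for the same time at the same enzyme-to-chromatin ratio, ideally across a short shared time course, and compare scores at matched digestion.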